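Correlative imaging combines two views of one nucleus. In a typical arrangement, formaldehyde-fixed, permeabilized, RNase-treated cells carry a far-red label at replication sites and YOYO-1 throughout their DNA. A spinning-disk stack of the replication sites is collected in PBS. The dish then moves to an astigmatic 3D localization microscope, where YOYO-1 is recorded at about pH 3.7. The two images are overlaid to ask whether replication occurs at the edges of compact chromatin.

The overlay is meaningful only if the nucleus keeps its shape between instruments, and that depends heavily on how quickly the pH falls. A direct exchange into acid can shrink a fixed nucleus by about 40% in volume within ten minutes, even with almost no salt present. It also produces bright background, few localizations and rapid bleaching. Uniform contraction would shorten lengths by about 16%, but stretching the image back cannot be trusted to recover fine structure.

After the first stack, therefore, seal the dish with newly prepared PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. The enzyme slowly generates gluconic acid, and the nucleus changes much less. Monitor a companion dish, which should pass below pH 4 at around three hours and approach 3.7 by five. Begin acquisition when about a fifth of the fluorescence remains and separate flashes appear under 1–2 kW/cm² near 490 nm.

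The shrinkage estimate rests on limited evidence from one human cell line. Repeat the spinning-disk stack after acidification and compare volumes and focus spacings before accepting an overlay.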